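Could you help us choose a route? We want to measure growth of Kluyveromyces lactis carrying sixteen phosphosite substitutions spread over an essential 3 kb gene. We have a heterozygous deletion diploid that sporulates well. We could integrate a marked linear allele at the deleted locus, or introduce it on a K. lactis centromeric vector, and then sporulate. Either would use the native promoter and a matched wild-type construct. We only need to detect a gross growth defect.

The customary objection to a plasmid is variable copy number, but for a gross defect, with a matched control, that is tolerable. The bigger difference is that one route sends a long string of changes through recombination while the unaltered sequence is present. In that circumstance only part of the string may survive, probably because the unaltered copy gets used in recombination or repair.

Your diploid supplies such a copy on its undeleted chromosome. Losses occur with this design in S. cerevisiae. In K. lactis they are a suspicion, but they would err in an awkward direction: a strain that regained important sites would grow better than the intended mutant, and you might dismiss the phosphorylation as irrelevant. If the complete allele were lethal, you could end up studying only the escapees.

I would take the plasmid, which needs no integration. Transform the diploid, sporulate, and recover haploids carrying both the deletion and the vector. Amplify and sequence the whole gene from isolates of several independent transformants. You should see all sixteen substitutions without mixed peaks, which would suggest a lingering wild-type copy. Then compare growth with the control on the same vector.

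If you later want a chromosomal version, remember that marker exchange and junction PCR can both be right while mutations are missing. Sequence all 3 kb in the final haploid before believing normal growth, and stay with the plasmid if sites keep reverting.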